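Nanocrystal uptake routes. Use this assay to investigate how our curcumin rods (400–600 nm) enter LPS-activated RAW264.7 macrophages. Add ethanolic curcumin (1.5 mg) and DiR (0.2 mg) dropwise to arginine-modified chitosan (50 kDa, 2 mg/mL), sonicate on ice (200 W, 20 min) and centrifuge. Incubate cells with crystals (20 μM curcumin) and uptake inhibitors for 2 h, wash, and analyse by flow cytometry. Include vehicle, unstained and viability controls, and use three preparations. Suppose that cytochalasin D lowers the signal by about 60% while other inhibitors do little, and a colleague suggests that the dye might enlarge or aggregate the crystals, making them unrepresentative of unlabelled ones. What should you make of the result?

Let's imagine we named the wrong route despite good controls. None of them examines the particles, so labelling is where an error could hide. DiR is about 12% of the combined drug and dye mass, enough to take the question seriously. But to create actin dependence artificially, it would have to turn particles small enough for other routes into large ones. Clathrin vesicles and caveolae usually carry cargo below roughly 200 nm, and our rods are already 400–600 nm long. The hydrophobic dye should mostly associate with the curcumin, while sonication and the charged chitosan coat govern dispersion. DiR is also cationic, so it shouldn't neutralise that coat. A shift of tens of nanometres wouldn't change our reading, and micron-scale clumping caused by the dye seems unlikely.

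We could also be misled if DiR left the crystals and stained cells directly. However, passive membrane transfer should be largely insensitive to cytochalasin. It could contribute to the remaining 40%, along with surface-bound rods, but explains the 60% drop poorly.

So we should read this as mainly actin-dependent uptake, probably shared by unlabelled rods. Phagocytosis is the likeliest route, particularly if a macropinocytosis blocker such as EIPA was among the ineffective inhibitors, since cytochalasin alone affects both. Comparing labelled and unlabelled size and zeta potential in medium would answer our colleague cheaply, and we'd expect them to be similar.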